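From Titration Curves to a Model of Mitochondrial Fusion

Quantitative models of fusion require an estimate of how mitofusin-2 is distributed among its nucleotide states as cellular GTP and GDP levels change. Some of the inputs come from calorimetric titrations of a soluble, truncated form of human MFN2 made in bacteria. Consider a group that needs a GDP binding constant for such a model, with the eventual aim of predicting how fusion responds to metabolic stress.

The fit supplying that constant assumes initially vacant sites. MFN2 isolated in conventional buffers, containing 400 mM salt and 5 mM Mg²⁺, violates this assumption, because it arrives mainly as dimers bearing host nucleotide. Apparent stoichiometry falls, and the model inherits parameters from a poorly defined mixture.

The remedy lies in purification. Lysis and Ni-NTA chromatography are performed in 1 M NaCl, followed by overnight dialysis in 800 mM NaCl, all without magnesium. These buffers contain HEPES at pH 7.5 and 2.5 mM β-mercaptoethanol and are kept at 4 °C. Gel filtration then transfers the protein into 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂. Titrations begin with 80 µM protein and 1–2 mM GDP in the syringe.

Support for this procedure comes from a single truncation and its mutants, so each batch requires checking. Light scattering should indicate roughly 50 kDa, and ion-pair reversed-phase HPLC of denatured protein should reveal no nucleotide. HPLC is decisive, since monomers may hold GDP and empty protein may still fit to as little as half a site.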